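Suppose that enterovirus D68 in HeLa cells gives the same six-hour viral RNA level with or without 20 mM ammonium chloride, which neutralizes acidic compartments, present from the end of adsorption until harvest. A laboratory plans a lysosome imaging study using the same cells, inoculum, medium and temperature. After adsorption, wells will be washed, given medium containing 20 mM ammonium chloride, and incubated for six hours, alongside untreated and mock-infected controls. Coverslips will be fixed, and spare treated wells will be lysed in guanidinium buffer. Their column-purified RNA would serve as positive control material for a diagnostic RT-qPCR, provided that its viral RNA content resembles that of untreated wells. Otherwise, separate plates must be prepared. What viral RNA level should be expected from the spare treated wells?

Ammonium chloride raises the pH of endosomes as well as lysosomes, so could it block uncoating and leave the treated wells short of viral RNA? For a virus that can use acid as an entry cue, that is a reasonable worry. But the six-hour RNA level is already given as the same with and without 20 mM, present from the end of adsorption until harvest. The imaging study uses that same window, with the same cells, inoculum, medium and temperature. Any effect on entry is therefore already included in that result.

What about the salt's other effects on the cells? Each formula unit gives two ions, so 20 mM adds about 40 milliosmoles per litre to medium of roughly 300. It also swells lysosomes and stalls autophagic degradation, which may make the coverslips look quite different. Yet those stresses were equally present when the RNA levels matched. Could altered membrane traffic change virion maturation or release? Possibly, but guanidinium opens both cells and capsids, and RT-qPCR counts target RNA whether or not it was packaged or infectious.

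Does the wash introduce a difference? It removes unbound inoculum before the treatment begins, so treated and untreated wells start with the same bound virus. The fixative would crosslink RNA and lower recovery, but it goes only on the coverslips, and the spare wells are lysed directly.

Could anything carry over into the diagnostic reaction? Even if a tenth of the lysate volume were leftover medium, ammonium chloride would be only 2 mM against molar guanidinium, too little to disturb binding to the column. The washes then remove both salts, and the untreated samples go through the same purification anyway.

I expect, with high confidence, that the spare treated wells will contain about the same viral RNA level as untreated wells, within ordinary well-to-well variation. The laboratory can go ahead and use their purified RNA as positive control material, with no need for separate plates.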